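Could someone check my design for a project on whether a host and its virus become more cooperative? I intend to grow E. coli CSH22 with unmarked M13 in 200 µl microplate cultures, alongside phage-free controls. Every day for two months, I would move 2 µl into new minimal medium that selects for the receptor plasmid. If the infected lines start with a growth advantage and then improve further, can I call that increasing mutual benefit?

No. The host improves by itself, and under your scheme M13 can vanish from most wells, early advantage and plasmid selection notwithstanding. You could end up crediting cooperation to bacteria that have no partner.

Change the daily recipe first. Dilute an overnight culture of uninfected ancestor 1:100, then put 2 µl of that and 2 µl of the evolving culture into 196 µl of medium. About 1% fresh cells is enough to keep M13 in your system. Controls get the same addition. Report that the design includes gene flow and added horizontal transmission, as both bear on claims about cooperation.

Next, freeze and test all populations regularly, including controls. Place 2 µl of cell-free filtrate on a 0.7% LB agar overlay seeded with 200 µl of uninfected ancestor. Where nothing shows, run PCR for phage genes.

Finally, retained phage can evolve to harm the ancestor while their own hosts grow well. Measure the evolved phage's effect on both ancestral and co-resident bacteria before you call the relationship more cooperative.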